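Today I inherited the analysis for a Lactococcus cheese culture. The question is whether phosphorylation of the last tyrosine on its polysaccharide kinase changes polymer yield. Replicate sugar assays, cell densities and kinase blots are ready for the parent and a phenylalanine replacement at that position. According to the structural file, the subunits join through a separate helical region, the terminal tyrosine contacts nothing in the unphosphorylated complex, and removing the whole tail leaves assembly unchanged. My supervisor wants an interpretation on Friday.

I will divide polymer by biomass and compare mutant with parent, reading the replacement as loss of phosphorylation at that site. I would distrust this if the hydroxyl helped tie subunits together, because phenylalanine could then disrupt assembly just like phosphate and flip my conclusion. Here the residue touches nothing, and assembly does not even need the tail, so the ordinary comparison stands. Provided the blots show similar kinase amounts, a higher yield suggests that this phosphate restrains production, and a lower yield suggests that it helps.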